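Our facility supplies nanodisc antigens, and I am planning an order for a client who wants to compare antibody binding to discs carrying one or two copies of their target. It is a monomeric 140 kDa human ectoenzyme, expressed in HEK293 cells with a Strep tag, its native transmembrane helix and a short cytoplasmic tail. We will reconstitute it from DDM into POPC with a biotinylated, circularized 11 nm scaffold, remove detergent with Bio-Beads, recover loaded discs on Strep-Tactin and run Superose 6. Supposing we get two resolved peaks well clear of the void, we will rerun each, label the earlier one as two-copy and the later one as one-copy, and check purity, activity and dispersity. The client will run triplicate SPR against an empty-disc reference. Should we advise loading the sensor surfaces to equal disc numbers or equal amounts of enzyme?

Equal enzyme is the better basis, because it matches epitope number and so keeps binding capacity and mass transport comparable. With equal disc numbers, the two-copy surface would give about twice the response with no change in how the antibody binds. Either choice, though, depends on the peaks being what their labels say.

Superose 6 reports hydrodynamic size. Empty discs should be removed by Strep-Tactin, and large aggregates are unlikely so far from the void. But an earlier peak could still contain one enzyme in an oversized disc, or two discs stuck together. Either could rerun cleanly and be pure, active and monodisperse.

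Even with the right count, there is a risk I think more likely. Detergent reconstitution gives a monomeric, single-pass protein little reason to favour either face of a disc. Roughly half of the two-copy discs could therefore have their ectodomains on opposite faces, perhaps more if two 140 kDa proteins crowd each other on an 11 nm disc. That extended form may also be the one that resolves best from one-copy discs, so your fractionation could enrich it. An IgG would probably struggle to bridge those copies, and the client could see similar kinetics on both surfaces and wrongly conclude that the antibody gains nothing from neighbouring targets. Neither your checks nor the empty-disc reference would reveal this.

That possibility belongs in the delivery note, since it limits what a lack of avidity would mean, but a disc with an enzyme on each face still carries the two copies ordered. For the labels, the useful question is what a second copy adds to the particle and what it pushes out. Here it adds a very large ectodomain outside the membrane, and its lone helix takes the place of only a handful of lipids. The two-copy disc should thus be the larger particle in either orientation. A circularized scaffold also fixes the belt's length, which makes a separate peak of oversized discs unlikely.

I would proceed with the earlier peak labelled two-copy and the later one labelled one-copy. On the purity gel you already plan, look for about twice as much enzyme per scaffold in the earlier peak, which one-copy discs stuck together would not give. Advise the client to load equal amounts of enzyme, sparsely enough that antibodies rarely bridge separate discs.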